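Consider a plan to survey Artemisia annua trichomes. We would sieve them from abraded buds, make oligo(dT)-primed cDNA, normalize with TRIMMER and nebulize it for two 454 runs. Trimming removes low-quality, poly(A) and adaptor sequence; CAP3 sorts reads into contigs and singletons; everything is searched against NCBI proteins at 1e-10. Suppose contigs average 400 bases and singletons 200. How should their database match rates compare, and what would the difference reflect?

We would expect contigs to match considerably more often than singletons, mainly because they are longer. A 400-base contig can encode about 130 amino acids, whereas a 200-base singleton offers at most 66, which must be well conserved to reach 1e-10. Oligo(dT) priming also favours 3′ ends, so a short read may lie wholly within untranslated sequence.

We might wonder whether the unmatched singletons are instead sequencing artifacts. For that to explain the gap, a large share would have to be spurious, yet trimming removes the main sources of junk: poor-quality sequence, poly(A) and adaptors. The typical remaining 454 error is a homopolymer insertion or deletion, which can disrupt a protein alignment but leaves the read a copy of a real transcript. Normalization also spreads reads across many rare transcripts, so we expect plenty of authentic singletons.

The first reading therefore holds. The lower singleton match rate would chiefly reflect how little coding sequence each contains, and most unmatched singletons would be ordinary transcript fragments too short or too poorly conserved to recognise.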